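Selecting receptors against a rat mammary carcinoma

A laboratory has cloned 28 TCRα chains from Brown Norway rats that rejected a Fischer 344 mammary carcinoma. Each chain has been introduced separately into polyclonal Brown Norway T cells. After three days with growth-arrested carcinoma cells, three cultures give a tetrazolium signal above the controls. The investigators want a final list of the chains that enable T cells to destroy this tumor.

The carcinoma was the only stimulator. T cells can kill a tumor without measurably multiplying against it, possibly because it supplies little costimulation, so this screen could miss about half of the useful chains.

Test all 28 against both the carcinoma and Fischer 344 splenocytes, which carry the same MHC and include professional antigen-presenting cells. Culture 100,000 responders for 72 hours with either 300,000 splenocytes or 50,000 tumor cells, both mitomycin-treated and washed. Run triplicates and repeat. A passing response must significantly exceed the chain's unstimulated and syngeneic backgrounds and the allogeneic responses of untransduced and vector-only cells.

Advance chains that pass **either** assay. Incubate their T cells with untreated fluorescent carcinoma cells at 2:1 for 24 hours, and count the fraction of targets stained by propidium iodide. Keep those that kill significantly more than control T cells while sparing a Brown Norway tumor.

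The expected loss rests on limited mouse evidence. Check it in rats by counting the killers that only splenocytes detected, and test some double negatives for killing too.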